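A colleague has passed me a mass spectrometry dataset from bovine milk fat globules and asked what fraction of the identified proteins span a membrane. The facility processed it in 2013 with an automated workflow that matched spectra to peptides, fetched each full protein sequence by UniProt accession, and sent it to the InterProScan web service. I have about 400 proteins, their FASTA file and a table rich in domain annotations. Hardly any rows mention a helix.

The natural first move is to count rows with a transmembrane feature and divide by the total. Here that could badly underestimate the fraction. Fetching by accession made the queries exact UniProt matches, and the service at that time could drop helix predictions for such queries without warning. The likely cause was stored results that excluded licensed tools, so even a workflow requesting every application proves nothing about what ran.

I will treat the blanks as undetermined and feed the whole FASTA file to standalone TMHMM and SignalP. After discounting N-terminal helices that are better explained as signal peptides, I will divide the number of proteins with a remaining helix by the number I can classify. Fragments without a helix get reported separately.

Other versions may behave differently, so before reusing the workflow I will submit a known UniProt membrane protein twice, once unchanged and once with a conservative substitution in a hydrophilic region clear of the ends and functional motifs. Helices appearing only in the edited copy would confirm that the omission persists.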